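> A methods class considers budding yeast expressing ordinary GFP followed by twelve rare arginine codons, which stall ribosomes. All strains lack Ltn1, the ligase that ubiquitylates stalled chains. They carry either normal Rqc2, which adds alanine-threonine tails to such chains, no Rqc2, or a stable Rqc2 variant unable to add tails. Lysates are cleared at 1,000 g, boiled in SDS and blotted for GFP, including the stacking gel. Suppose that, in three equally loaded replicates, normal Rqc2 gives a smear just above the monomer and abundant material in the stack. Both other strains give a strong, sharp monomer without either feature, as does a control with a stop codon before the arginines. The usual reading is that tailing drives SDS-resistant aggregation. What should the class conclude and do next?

Your reading depends on the material in the stack being aggregated, tailed GFP, so it is worth asking what else could put it there. Twelve arginines make a sticky, positively charged patch as well as a stall, and might bind RNA or promote clumping. However, the strains with no Rqc2 or the inactive variant translate the same sequence and give a sharp monomer. The arginines may contribute, but they are not sufficient. The same comparison excludes GFP itself or boiling alone as the cause.

Rqc2 also binds the large ribosomal subunit and the stalled chain's tRNA, so could you be seeing a trapped complex? Boiling in SDS dismantles ribosomes, and a surviving tRNA would add only enough mass to give a band in the resolving gel. The stable variant also shows that having the protein present is not enough without its tailing activity.

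Ubiquitin can produce smears, and other ligases remain when Ltn1 is gone. But each ubiquitin adds about 8 kDa, whereas a continuous smear just above the monomer fits short tails of varying length. Those short tails could not carry single molecules up into the stack, and a ligase gives no simpler account of why both features vanish together.

The clearing spin could mislead you if it discarded aggregates from the negative strains. At 1,000 g it mainly removes unbroken cells and large debris, and those strains retain strong monomer, so they are hardly short of detectable reporter. Uneven transfer from the stack limits how well you can quantify it, but would not plausibly follow genotype in three replicates.

None of these alternatives explains the pattern as well as the usual one. The class can conclude with good confidence that Rqc2-dependent tailing drives this stalled reporter into SDS-resistant aggregates when Ltn1 is absent. The blot does not establish that they are amyloid or toxic, but you have not claimed either. The controls already answer the question asked, so the next step is to write up that conclusion, with no further experiment needed.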